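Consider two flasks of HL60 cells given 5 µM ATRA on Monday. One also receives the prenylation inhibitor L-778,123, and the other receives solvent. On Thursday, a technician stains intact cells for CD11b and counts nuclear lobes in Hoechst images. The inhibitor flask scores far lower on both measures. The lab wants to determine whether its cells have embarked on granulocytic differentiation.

Start from what produces each signal. Surface CD11b requires gene expression followed by delivery to the membrane, and vesicle traffic uses prenylated proteins. Lobes require differentiation followed by nuclear remodeling. A drug that disturbs both later steps therefore erases both signals while sparing the program. L-778,123 suppresses both signals in differentiating HL60 cells, although the trafficking mechanism is inferred and the evidence covers only this drug and line.

It follows that the deciding measurement must lie upstream. Quantify ITGAM, ITGB2 and JAML mRNA on Day 3, adding untreated and inhibitor-only flasks as baselines. Each PCR cycle roughly doubles the product, so fold change is 2^(−ΔΔCt), where ΔCt is target Ct minus a verified stable reference's Ct, and ΔΔCt subtracts the untreated ΔCt. Induction well above both baselines, tracking the ATRA control, indicates an active program. A block requires failed induction in viable cells.

Because transcripts cannot establish function, a second test must lift the interference. Wash both agents out of duplicate ATRA flasks at 24 hours. Surface markers and respiratory burst should then develop. Nuclei remain round, so lobes cannot enter the verdict.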